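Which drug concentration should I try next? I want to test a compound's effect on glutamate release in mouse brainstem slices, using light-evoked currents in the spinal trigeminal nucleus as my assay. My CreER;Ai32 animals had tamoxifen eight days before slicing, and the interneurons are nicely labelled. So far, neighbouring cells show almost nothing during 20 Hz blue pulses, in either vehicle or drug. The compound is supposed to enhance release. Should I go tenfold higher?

Leave the concentration alone for now. At eight days, your interneurons probably aren't firing, so there is no evoked release to enhance. Labelling appears well before useful photocurrent, probably because opsin keeps accumulating.

**First, and above all, wait three weeks or more.** If you need young slices, induce earlier, such as at postnatal day 14 for use at five weeks. A rough guide is I (pA) = 9 × days − 53, which suggests about 20 pA now and 140 pA at day 21. It applies only from about day 7 to 24 and rests on one dorsal horn line, so it may not transfer to brainstem. Whether brighter light or a second Ai32 copy shortens the wait is untested.

Second, build your own curve. Clamp labelled cells at −70 mV, give a 500 ms light step, and plot the peak against days after induction. Choose one interval for both drug and vehicle.

Third, estimate what a short pulse does with ΔV ≈ I × R × (1 − exp(−t/τ)). Here R is input resistance, t is pulse length and τ is the membrane time constant. Assuming 20 pA, 1 GΩ, 5 ms and 30 ms, you get about 3 mV, or a little more because the channels close slowly. That is unlikely to reach threshold.

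Fourth, let the cells sit at rest and measure spike probability and jitter at 0.1, 2 and 10 Hz with your assay light. Don't assume 20 Hz works. Even well-expressing populations can drop spikes at 2 Hz, and lengthening the pulse may not rescue them.

Finally, run the assay at a rate they follow, initially ten 5 ms pulses at 0.1 Hz. Look for brief, steady latencies, and check separately for direct input with tetrodotoxin plus 4-aminopyridine, since demanding high-frequency following can discard real connections. Missing responses become meaningful only after you have seen presynaptic spikes.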